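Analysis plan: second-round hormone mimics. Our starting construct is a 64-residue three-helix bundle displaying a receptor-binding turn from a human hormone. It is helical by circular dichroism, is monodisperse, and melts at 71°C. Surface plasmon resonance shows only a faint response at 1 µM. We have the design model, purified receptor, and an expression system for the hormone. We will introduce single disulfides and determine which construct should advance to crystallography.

The usual approach crosslinks beside the motif and assumes remote bonds affect only stability, which risks discarding the best binder. A heat-resistant bundle may rarely adopt its binding geometry, and fastening the distant ends of its helices can strengthen binding by over an order of magnitude. We will therefore assign no variant its parent's KD without measurement.

1. We will set the target affinity using hormone mutated at the contacts absent from the graft.
2. We will scan all interhelical pairs for Cβ distances of about 3.5–4.5 Å and χ3 near ±90°, protecting contact and motif-shaping residues.
3. We will build a scaffold-only bond across the far ends of the helices flanking the turn, a junction bond, and a bond from the motif to the third helix.
4. All constructs, including the parent, will be scouted from 5 nM to 50 µM, then titrated twofold around their own KDs with extended dissociation.
5. After excluding disulfide-linked dimers, we will rank by KD and off-rate.

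Support for remote placement is narrow, so we presume no winner.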